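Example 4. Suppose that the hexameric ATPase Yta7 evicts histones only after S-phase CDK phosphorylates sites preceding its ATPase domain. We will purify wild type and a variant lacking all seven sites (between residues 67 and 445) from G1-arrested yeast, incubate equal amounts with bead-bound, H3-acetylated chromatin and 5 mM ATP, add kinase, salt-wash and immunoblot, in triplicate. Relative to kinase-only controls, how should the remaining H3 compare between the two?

Yta7 taken from G1-arrested cells has seen little S-phase CDK activity, so both proteins should arrive essentially unphosphorylated at the relevant sites. On meeting acetylated chromatin and ATP, they can bind but, under the stated assumption, cannot evict histones. Once kinase is added, wild type is phosphorylated and becomes active, while the variant has no sites to receive that signal. The salt wash then removes displaced histones, leaving H3 in intact nucleosomes on the beads. Yta7 need not stay active beyond that point.

ATP could run down during the wait for kinase. However, even a generous rough estimate of 100 nM hexamer hydrolysing one ATP per second consumes only about 0.2 mM in 30 minutes. Starting from 5 mM, ample ATP should remain for both enzymes.

The mutations might also impair hexamer assembly or chromatin binding. The sites precede the ATPase domains that build the ring, so the usual point substitutions are unlikely to prevent assembly. The N-terminal region may contribute to histone binding, but replacing seven uncharged residues should leave it much like unphosphorylated wild type. Such a defect would not change the prediction anyway, since the variant is already expected to be inactive. Gel filtration and a binding measurement before the salt wash would matter only for the further claim that its defect is specifically catalytic.

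Wild type plus kinase should therefore leave clearly less H3 on the beads than the kinase-only control, whereas the seven-site variant should leave approximately the control amount. More H3 will remain with the variant, although the size of the wild-type decrease cannot be predicted from the information given.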